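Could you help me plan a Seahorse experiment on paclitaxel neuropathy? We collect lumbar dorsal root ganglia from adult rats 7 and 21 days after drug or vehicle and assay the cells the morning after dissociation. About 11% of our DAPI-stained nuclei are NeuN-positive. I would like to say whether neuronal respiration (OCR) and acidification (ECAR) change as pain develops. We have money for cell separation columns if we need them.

Hold off on the columns. Despite their numbers, non-neuronal cells in this preparation can add very little even to ECAR, probably because the neurons are so much bigger. Separation adds handling and may lose large neurons. Support for this is limited, so check it in both treatment groups.

Seed onto uncoated plastic. Shortly afterward, wash a few wells from each rat several times with medium to dislodge the weakly attached neurons, using timing you have piloted by staining. Next morning, run these beside the mixed wells with matching injections. Stain afterward to verify that neurons left and plenty of other cells stayed.

Divide the background-corrected washed-well rate by its non-neuronal count, multiply by the mixed well's non-neuronal count, and divide by the corrected mixed rate. Calculate this share for OCR and ECAR, before and after stimulation. Skip purification if it cannot plausibly account for the paclitaxel effect.

Run drug and vehicle rats as same-plate pairs, normalizing to total nuclei. Compare NeuN percentages on both days, since fewer neurons would mimic metabolic suppression.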